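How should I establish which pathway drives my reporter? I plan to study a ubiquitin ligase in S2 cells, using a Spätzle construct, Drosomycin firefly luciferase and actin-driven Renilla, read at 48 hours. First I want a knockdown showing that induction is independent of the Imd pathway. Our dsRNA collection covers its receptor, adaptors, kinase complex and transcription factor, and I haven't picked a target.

Many people would worry first about differences in cell number, but your Renilla ratio corrects for those.

Think instead about letting a single component represent a whole process. If two processes draw on that component, deleting it interrupts both, and the one you had in mind seems indispensable. With TDP43, a broad aromatic substitution meant to prevent droplets also removes tryptophans that separately assist RNA splicing. Changing only phenylalanines prevents droplets and largely spares splicing, so the choice of lesion decides the conclusion.

Your equivalent of the broad substitution is the tempting target, the transcription factor Relish. Silencing it could erase a true Toll response and send you hunting for bacterial contamination.

In these cells, Spätzle can need Relish as well as Dorsal to induce the reporter, possibly because they cooperate at the promoter. PGRP-LC, Imd, Tab2 and Kenny are dispensable, so pick Imd or Kenny as your negative control, with MyD88 as the one that should block. Introduce the dsRNAs with the plasmids, including induced and uninduced GFP controls. Since experience varies among labs, add Relish and Dorsal wells to learn how your stock behaves. Finally, show that your chosen Imd-side dsRNA suppresses an Attacin A reporter given heat-killed E. coli for four hours.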